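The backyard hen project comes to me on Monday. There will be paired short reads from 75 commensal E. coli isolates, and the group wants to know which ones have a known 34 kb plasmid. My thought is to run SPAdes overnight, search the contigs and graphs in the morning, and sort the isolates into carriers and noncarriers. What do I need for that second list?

I need the reads. SPAdes can lose a whole E. coli plasmid from both contigs and graph despite having enough reads to build it. For isolates without hits, I'll remove adapters, trim at Phred 20 and run default plasmidSPAdes, which recovers about half of such plasmids. I'll align each predicted plasmid to my target with QUAST, accepting F1 ≥ 0.95, the harmonic mean of the aligned fractions of target and prediction. Original positives stand. The remainder get read mapping, and I'll list as "not detected in the reads" only those with good chromosomal depth and no plasmid-specific coverage.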